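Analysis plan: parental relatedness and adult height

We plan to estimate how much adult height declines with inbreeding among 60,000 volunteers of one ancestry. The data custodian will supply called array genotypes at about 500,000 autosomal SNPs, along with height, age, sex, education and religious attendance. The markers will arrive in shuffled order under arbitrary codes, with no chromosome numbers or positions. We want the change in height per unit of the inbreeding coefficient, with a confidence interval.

We will measure inbreeding with F_UNI, which scores homozygosity one SNP at a time.

The choice would need more care with mapped human array genotypes. There, F_UNI gives smaller trait slopes than F_ROH, the fraction of the genome in runs of homozygosity over 1.5 Mb, especially in outbred cohorts. F_ROH is then the default, checked by fitting both measures because results differ between labs. Finding a run, however, requires knowing which markers are neighbours and how far apart they lie. Our markers will have neither order nor position, so runs cannot be called. F_UNI needs only genotypes and allele frequencies.

1. We will remove SNPs with minor allele frequency below 5%, followed by SNPs and people with over 3% missing calls.

2. We will estimate the frequency p of the counted allele at each remaining SNP from the cohort itself.

3. For a person carrying x copies of that allele, we will calculate [x² − (1 + 2p)x + 2p²] / [2p(1 − p)]. The average over that person's called SNPs is their F_UNI.

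4. We will compute ten principal components from the genotype matrix, which also requires no map.

5. We will regress height on F_UNI, age, sex and those components. The coefficient of F_UNI is the estimate we want, and a negative value means that height falls as inbreeding rises.

6. We will refit the model with education and religious attendance added, since social circumstances can be associated with both parental relatedness and height.

7. We will tabulate both slopes with their 95% confidence intervals, stating the estimator, its variance and the number of SNPs retained.

The F_UNI slope from step 5, in centimetres per unit of inbreeding, will be our primary result.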